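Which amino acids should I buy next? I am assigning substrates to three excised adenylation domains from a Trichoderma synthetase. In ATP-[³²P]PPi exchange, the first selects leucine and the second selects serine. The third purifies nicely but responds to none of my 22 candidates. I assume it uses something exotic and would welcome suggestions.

Retest your existing panel by hydroxylamine trapping first. Exchange can miss the true substrate when adenylation barely reverses, whereas trapping only requires adenylate formation.

Incubate 10 µM enzyme overnight at pH 8 with each candidate, ATP, magnesium and 150 mM hydroxylamine. Develop with acidic ferric chloride, spin, and compare absorbance at 540 nm with no-enzyme and no-amino-acid controls. Go shopping only if that fails too.

Verify hits by intact mass of a construct bearing the phosphopantetheinylated carrier. Keep substrate and ATP near two equivalents, because excess can produce multiple loading.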